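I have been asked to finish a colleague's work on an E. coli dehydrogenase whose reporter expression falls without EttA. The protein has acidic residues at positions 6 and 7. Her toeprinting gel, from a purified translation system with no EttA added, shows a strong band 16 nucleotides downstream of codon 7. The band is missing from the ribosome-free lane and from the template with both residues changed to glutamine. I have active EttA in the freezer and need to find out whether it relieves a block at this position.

What could keep a simple comparison with and without EttA from answering this? Toeprinting only sees ribosomes that remain on the mRNA, and an acidic nascent peptide can destabilise them. When that leaves the buffer lane blank, there is nothing for EttA to clear, and I would need the ATPase-deficient mutant EttA-EQ2 to capture the complex.

Her gel already has a band without the factor, though. It needs ribosomes, it needs the acidic residues, and its position puts the P site on the motif. These ribosomes stay long enough to be seen, so trapping is unnecessary.

I will translate the native and glutamine templates with either buffer or 5 µM active EttA. Alongside them I will run ribosome-free controls, sequencing ladders and a retapamulin reaction for each template to mark initiation. If EttA clears the internal band while initiation remains intact, I will read that as rescue of a stable stall. Then I will test single substitutions in the reporter, because the band's position cannot tell me which residue is responsible.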